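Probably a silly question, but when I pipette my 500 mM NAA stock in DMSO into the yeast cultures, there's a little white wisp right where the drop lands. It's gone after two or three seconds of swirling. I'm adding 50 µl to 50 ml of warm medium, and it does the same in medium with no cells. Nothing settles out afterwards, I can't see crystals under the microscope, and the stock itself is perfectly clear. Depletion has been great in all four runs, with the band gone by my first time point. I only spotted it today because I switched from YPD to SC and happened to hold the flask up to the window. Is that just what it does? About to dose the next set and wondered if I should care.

Yes, that's just what it does, so go ahead and dose the next set. NAA is much less soluble in water than in DMSO, and it briefly comes out of solution where the concentrated drop meets the medium, then redissolves as it spreads. Your final 0.5 mM is comfortably below its solubility limit, and 0.1% DMSO is fine for yeast.

It was probably happening in YPD too, although SC makes it easier to see because it is paler, and its lower pH also makes NAA a little less soluble. With a clear stock, no crystals and four good depletions, you have no reason to think you're losing any of the dose.

Keep using warm medium, and swirl as you pipette straight into the liquid so the drop doesn't land on the glass. You'd only need to look into it if the cloudiness stayed after mixing.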